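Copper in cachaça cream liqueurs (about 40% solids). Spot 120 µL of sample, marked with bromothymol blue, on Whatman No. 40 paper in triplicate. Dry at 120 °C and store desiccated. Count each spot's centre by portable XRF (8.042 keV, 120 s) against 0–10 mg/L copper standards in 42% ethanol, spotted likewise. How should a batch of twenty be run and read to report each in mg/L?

I'm measuring copper per unit area at the spot's centre, so this calibration works only if samples and standards spread alike. The ethanol standards will wick widely and leave almost no residue. A cream liqueur will deposit roughly 50 mg of sugar, fat and protein in a smaller, thicker patch, with protein holding some of the copper. Just halving the diameter would quadruple the copper per unit area, so I expect a substantial bias.

The crust will also absorb copper X-rays and raise the scatter background. I'd roughly estimate absorption at 10–20%, which I can't count on to cancel the spreading effect. Direct readings would probably be high, by an amount that varies between products. The marker doesn't worry me, since it contains no copper and its bromine line is well away at 11.9 keV.

I therefore wouldn't report these twenty from the ethanol curve. I'd use standard additions for each liqueur, adding perhaps 0, 2, 5 and 10 mg/L in equal, small volumes, letting the spikes equilibrate, and spotting in triplicate. After checking that each series dries to uniform spots, I'd count for 120 s, subtract a marked blank, divide intercept by slope and correct for dilution to obtain mg/L. That means 240 spots and eight hours of counting, with a check standard interspersed. I'd confirm a few by digestion and atomic absorption or ICP, use that route for all twenty if the spots blister or dry irregularly, and report weak signals as below the quantification limit in that matrix.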